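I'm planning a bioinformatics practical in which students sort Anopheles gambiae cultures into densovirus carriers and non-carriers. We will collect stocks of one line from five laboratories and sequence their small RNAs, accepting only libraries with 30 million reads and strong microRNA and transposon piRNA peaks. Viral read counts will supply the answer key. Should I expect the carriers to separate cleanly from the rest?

Most people would worry about poor libraries, but your acceptance criteria take care of that. My concern is that the sorting needs two things to be true, infection and host processing, while you mean to ask about just one. Samples that satisfy only the first get grouped with the true negatives.

An NMR map of a sugar's contacts with a protein has a similar weakness. A touching region can drop off the map because its signal becomes too broad to measure, probably from shuttling between bound and free states.

Here the missing contact would be a carrier whose silencing pathways leave no trace of the virus. Your groups might look beautifully distinct while the key was wrong.

Persistently infected stocks of one line can range from abundant densoviral small RNAs to essentially none, and I can't predict which yours will be. Treat every stock without viral reads as undetermined. Build the key by PCR on DNA from all five, with two viral amplicons and a host gene, and mark confirmed positives as carriers whatever their read counts.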